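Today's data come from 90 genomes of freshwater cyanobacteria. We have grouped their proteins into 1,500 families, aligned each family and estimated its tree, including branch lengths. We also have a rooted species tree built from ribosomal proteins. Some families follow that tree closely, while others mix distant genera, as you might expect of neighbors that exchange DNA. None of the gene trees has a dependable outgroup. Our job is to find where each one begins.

You might try every root and keep whichever needs the cheapest set of duplications, transfers and losses. You might even discount transfers because they are common. But the useful adjustment goes upward: a transfer cost of 5 generally roots better than the usual 3. Perhaps cheap transfers let wrong roots fit too easily, although that explanation is untested.

Even good costs have limits. Tree error displaces reconciliation roots, and heavy transfer sends them toward the tips, with accuracy approaching a guess. So we sort the families.

First, root them all by minimal ancestor deviation, called MAD. For leaves i and j, let a be their ancestor under a candidate root, and let d be distance along the branches. Compute 2d(a,i)/d(i,j) − 1. Square it, average over all pairs and take the square root. The position with the lowest value wins.

Second, reconcile each rooted tree with the species tree and count transfers per leaf.

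Third, where that figure is about 0.05 or less, reroot by parsimony with loss 1, duplication 2 and transfer 5. Stretch to 0.1 only for nearly error-free trees. Everywhere else, retain MAD. Thus an 80-leaf family with three transfers goes to parsimony, while one with twenty stays as it is. These boundaries are rough, because the counts depend on costs and tree quality.

Fourth, divide the number of leaves on the smaller side of each root by the number on the larger side. Across widespread families, this balance should resemble the species tree's, provided transfers seldom cross its deepest split. Unexpected values near zero are a warning, though balance is only indirect evidence. Do not abandon a MAD root because its reconciliation costs a few percent more.

Finally, MAD deteriorates as lineages depart from a clock. Transfer costs above 5 are untested, and better roots do not guarantee better event counts or family origins.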